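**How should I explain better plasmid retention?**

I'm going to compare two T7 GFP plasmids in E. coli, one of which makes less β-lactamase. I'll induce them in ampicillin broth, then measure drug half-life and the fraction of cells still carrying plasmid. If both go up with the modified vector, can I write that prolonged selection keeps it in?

**Best answer:** Those measurements can't establish that. In BL21(DE3) making superfolder GFP from pET15b in LB, less β-lactamase does preserve ampicillin, yet the retention advantage is essentially unchanged with no drug present.

Test yours by inducing both plasmids with and without ampicillin. Divide selective-plate colonies by plain-plate colonies, using doses that each construct's carriers fully tolerate. Then subtract original from modified in each broth. Credit selection with a role if that gap narrows without the drug. If it holds, write that the improvement is independent of selection in the expression culture.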